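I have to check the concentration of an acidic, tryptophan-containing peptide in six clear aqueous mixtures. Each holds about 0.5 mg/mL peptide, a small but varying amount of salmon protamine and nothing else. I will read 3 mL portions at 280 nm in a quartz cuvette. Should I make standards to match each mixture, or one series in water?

Standards and samples would differ in composition, which matters if a surface takes more solute from one than from the other. Narrow tubing distorts the spectrum of the dye indocyanine green, probably because dye gathers on its abundant wall. In reversed-phase HPLC, acidic peptide short of protamine can likewise stay behind and reappear next run, so there I would add 75 µg/mL protamine to everything and check blanks.

But such losses need plenty of surface relative to solute. I have no column, just 1.5 mg of peptide facing a few square centimetres on each wall, which could hold micrograms at most. Salmon protamine also barely absorbs at 280 nm. I will use one series in water.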